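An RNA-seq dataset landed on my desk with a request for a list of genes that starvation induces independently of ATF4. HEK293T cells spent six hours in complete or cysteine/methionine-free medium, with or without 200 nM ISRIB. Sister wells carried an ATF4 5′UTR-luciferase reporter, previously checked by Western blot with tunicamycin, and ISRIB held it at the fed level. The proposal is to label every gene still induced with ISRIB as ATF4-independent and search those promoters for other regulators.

The only evidence that ATF4 was suppressed in these starved cells is a reporter validated under ER stress. When cysteine and methionine are missing, ISRIB can block that reporter completely and still leave part of the endogenous ATF4 response. My "independent" list could then contain ordinary ATF4 targets. Before sorting genes, I need to measure the protein.

1. I will reproduce all four sequencing conditions in replicate and add tunicamycin with and without ISRIB to show what a full block looks like. Both luciferase and blot samples will be taken at six hours.
2. I will look at the reporter's fold induction before normalizing. Starvation tends to induce it weakly, and losing a small signal says little about whether the response is gone.
3. For each stress and readout, I will calculate inhibition as (S − I)/(S − U), with S for stress alone, I for stress plus ISRIB, and U for unstressed cells. I won't trust a value whose denominator approaches replicate noise.
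4. I will present the reporter and protein values side by side, and let the blot decide what we say about ATF4.

If a band persists under starvation while the tunicamycin response disappears, the compound is working. Persistent eIF2α phosphorylation is also expected, because ISRIB acts downstream of it. To explore the remainder, I can titrate ISRIB for a plateau and measure ATF4 mRNA and protein decay. A luciferase without the upstream open reading frames would show whether starvation limits synthesis generally.

I can't borrow a correction factor. The discrepancy is unquantified, comes from one cell line at one dose, and might partly reflect sampling times.

If ATF4 remains elevated, I will label the list "still induced with ISRIB". Calling those genes ATF4-independent would have to wait for a direct test, such as an ATF4 knockout.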